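A week after antibiotic dosing stops, the bacteria in a fish tank's water can look much like those in untreated tanks. Water exchange possibly carries off both the drug and the altered community, so late samples hide a real disturbance.

My other reading concerned oily drug formulations in simulated digestion. Drug in the watery phase can plunge within minutes, possibly because digestion products briefly overload the medium, and then partly recover. The final sample understates the fall. In both cases the evidence fades before it is collected.

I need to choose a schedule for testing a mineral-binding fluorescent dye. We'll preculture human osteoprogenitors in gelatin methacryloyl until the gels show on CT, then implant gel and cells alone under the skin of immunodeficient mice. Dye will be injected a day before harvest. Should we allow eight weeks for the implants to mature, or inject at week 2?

Eight weeks is a long unobserved stretch, during which clearance can undo what we set up. Mineral is my equivalent of the altered community or the drop in drug, and harvest is my final sample. If the mineral has gone, a perfectly good dye will appear not to bind.

The analogies can't give me the timing. That comes from limited experience with these implants: without an inducer such as BMP-2, mineral shows during weeks 1–3, then resorbs after about week 5. I'll therefore inject at week 2, scan each mouse that day to confirm its target, and finish all harvests by week 3, checking the mineral by histology. Should we later need an eight-week target, BMP-2 must go in at implantation.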